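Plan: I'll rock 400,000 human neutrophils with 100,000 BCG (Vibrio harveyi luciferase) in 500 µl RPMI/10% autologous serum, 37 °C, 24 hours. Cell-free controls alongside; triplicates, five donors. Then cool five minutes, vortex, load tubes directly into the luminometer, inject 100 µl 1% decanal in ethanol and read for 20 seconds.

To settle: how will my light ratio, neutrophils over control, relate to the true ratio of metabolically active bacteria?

Let's follow what makes the light. The luciferase needs reduced flavin from bacterial metabolism, oxygen and our added aldehyde. For the ratio to mislead, neutrophils must change the light we collect per active bacterium, so we look for differences between the two tubes.

First, could ingested bacteria be hidden from the decanal? They sit behind two extra membranes, and we only read for 20 seconds. But decanal is small and lipophilic, and our injection gives roughly 9 mM nominal decanal in about 17% ethanol. That is a large excess over the micromolar levels the enzyme needs, in a solvent that makes membranes leakier. Serum binds some, but equally in both arms. A few micrometres of neutrophil should add little delay compared with the mycobacterial envelope present in both. The ethanol also stresses the bacteria, but both arms get the same brief exposure.

Second, could neutrophils use up the oxygen or interfere optically? Their respiratory burst will be long past its peak at 24 hours, and we have rocked and then vortexed a small volume, so oxygen should be plentiful. At 800,000 cells per ml the suspension is only faintly turbid, and without an enhancer such as luminol, the cells' own light should be negligible. Both tubes also cool for the same time.

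Third, light reflects metabolic intensity as well as numbers. Bacteria stressed inside phagosomes may be dimmer while remaining culturable. That matters if we claim killing, but much less when metabolic activity is what we are asking about.

So we should expect the light ratio to track the true ratio of metabolically active bacteria approximately one to one, with no large systematic offset. A ratio of 0.5 means about half as much active BCG as in the control at 24 hours, whether through killing, restricted growth or metabolic suppression.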